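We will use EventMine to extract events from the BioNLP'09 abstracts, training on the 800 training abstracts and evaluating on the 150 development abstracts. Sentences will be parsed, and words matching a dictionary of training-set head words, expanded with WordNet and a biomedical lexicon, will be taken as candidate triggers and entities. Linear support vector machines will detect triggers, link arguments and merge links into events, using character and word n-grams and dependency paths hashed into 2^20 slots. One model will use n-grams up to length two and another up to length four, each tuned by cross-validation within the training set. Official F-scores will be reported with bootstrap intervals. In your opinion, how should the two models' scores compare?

Let's start with what the longer n-grams buy us. Both models share the parses, candidates and dependency paths. Longer character n-grams capture stems and suffixes, and longer word sequences capture some useful phrases, but with 800 abstracts most of those sequences are rare. Much of their information is already in the shorter features, and tuned regularization limits overfitting.

Could hashing penalize the richer model? We have about a million slots and could generate millions of features, so collisions will occur, more often with four-grams. To reverse the comparison, though, they would have to corrupt many informative features. Each example activates a tiny fraction of the slots, most collisions involve rare features with small weights, and the evidence is redundant. We would expect a loss of roughly a fraction of an F-score point.

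The dictionary also discards triggers it has never seen, and we lose the events that depend on them. However, common triggers such as "expression", "binding" and "induce" recur heavily, and the expansion recovers some variants. Both models face the same recall ceiling, so this should barely affect their difference.

We should therefore expect similar scores, roughly around 50 to 55 F, with the four-gram model probably ahead by up to a point or two. On 150 abstracts, their intervals will probably overlap substantially, and even a paired bootstrap of the difference may include zero. Neither shortcut should spoil the comparison, so we can run it as planned.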